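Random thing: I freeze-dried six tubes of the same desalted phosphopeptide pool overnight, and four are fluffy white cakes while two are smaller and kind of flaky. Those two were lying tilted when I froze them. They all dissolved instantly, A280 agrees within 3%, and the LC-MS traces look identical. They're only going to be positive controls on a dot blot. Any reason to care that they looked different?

No, there's no reason to care. Freezing at a tilt spreads the liquid into a thinner layer, which tends to dry as flakes instead of a cake. Your A280 and LC-MS show that the amount and quality match, so use all six interchangeably. Now that they're dissolved, freeze any spare in single-use aliquots.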